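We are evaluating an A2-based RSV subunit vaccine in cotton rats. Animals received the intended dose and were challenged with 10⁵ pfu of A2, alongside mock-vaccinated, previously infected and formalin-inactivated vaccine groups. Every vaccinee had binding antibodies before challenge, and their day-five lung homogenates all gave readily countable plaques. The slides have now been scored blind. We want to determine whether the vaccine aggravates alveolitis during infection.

An alveolitis score reflects the response to challenge, shaped by whatever immunity the animal already had. It speaks most directly to enhancement when vaccine-induced antibodies and replicating lung virus coincide. Among N vaccinees, the expected number of such animals is N × s × b, where s is the fraction that seroconverts and b is the fraction of those with lung infection.

With potent vectored vaccines and matched challenge, b approaches zero, and extra inoculum scarcely raises it. That is when a strain from the other subgroup and marginal vaccine doses are needed.

Here, every vaccinee had both antibodies and lung plaques. Thus s and b both equal one, all N animals are informative, and the matched challenge serves as it stands.

Proceed with the ordinary comparison. Verify that formalin-inactivated vaccine caused significantly more alveolitis than mock vaccination and prior infection. Then compare the vaccine group with each control, using a rank-based test suited to ordinal scores. The conclusion applies to this dose in cotton rats and cannot rule out risk in infants.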